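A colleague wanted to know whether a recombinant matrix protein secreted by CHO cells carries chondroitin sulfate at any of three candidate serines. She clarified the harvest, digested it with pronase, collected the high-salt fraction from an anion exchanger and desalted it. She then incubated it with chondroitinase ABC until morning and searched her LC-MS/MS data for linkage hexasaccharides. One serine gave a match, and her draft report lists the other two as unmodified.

The two negative calls are premature. Nucleic acids from the harvest elute with glycosaminoglycans and can hold back chondroitinase, leaving mainly octasaccharides that her search excludes. She should retain the hexasaccharides and add 1372.3924, 1452.3492, 1532.3060 and 1612.2628 Da, plus longer forms in 379.1115 Da steps. She should also repeat the preparation with benzonase, for two hours at 37 °C with magnesium, followed by heating and ultrafiltration before the lyase. The effect's size in CHO harvests is uncertain, so a portion without nuclease belongs alongside it.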